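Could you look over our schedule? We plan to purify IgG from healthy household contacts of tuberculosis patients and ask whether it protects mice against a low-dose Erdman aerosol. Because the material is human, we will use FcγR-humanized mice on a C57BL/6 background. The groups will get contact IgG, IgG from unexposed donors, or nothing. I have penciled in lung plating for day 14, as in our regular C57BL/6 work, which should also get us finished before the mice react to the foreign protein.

A flat result on day 14 could lead you to discard IgG that actually protects. Two weeks after an Erdman aerosol, untreated FcγR-humanized mice have fewer lung bacteria than regular C57BL/6 mice, despite the shared background, and they draw level by four weeks. With low controls, you may have little room to see a reduction.

A harvest at about day 21 works in these mice with a protective human monoclonal. Donor IgG goes beyond that, so use the same schedule as your starting point and build in a check.

1. Keep your three groups, and add one that receives the protective human IgG1 P1AM25.
2. Inject antibody intraperitoneally the day before infection. Use 50 μg of P1AM25. Your polyclonal material may need a larger dose, since only a fraction of it binds the bacterium. Give both donor pools at the same dose.
3. Infect all groups by aerosol with about 18 colony-forming units (CFU) of Erdman. Protection may not hold at larger inocula.
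4. Repeat the injections ten days after infection.
5. Plate lungs at about day 21, and make lung CFU the primary outcome. Spleen counts can be undetectable then, and can miss an antibody that protects the lungs.
6. Look at the P1AM25 group first, expecting roughly a tenfold drop. If you see it, the experiment was able to reveal protection, and you can go on to compare the two donor pools.

You needn't hurry on account of the foreign protein. Even with 200 μg of polyclonal human IgG every week, mouse anti-human titers take four to five weeks to roughly double, and you will have finished before then.

Day 14 hasn't been shown to fail, but I would spend scarce donor material on it only if counts from your own humanized colony supported it. Move the plating to day 21.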